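## Lung interstitial macrophages die at doses that spare microglia

In adult constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice, one 50 ng intraperitoneal dose of diphtheria toxin depletes lung interstitial macrophages within a day while sparing microglia. A 500 ng dose reduces microglia by day 3, but also depletes interstitial macrophages and some lung monocytes. Raising the dose until microglia decline, then checking only blood, spleen and gut, therefore risks attributing lung effects to microglia.

Interstitial macrophages actively express both driver genes. This likely explains their sensitivity, although past recombination plus high Cx3cr1 may suffice. Why microglia respond less is not established.

## Check the lung at 24 hours

Give your planned dose to experimental mice and receptor-negative littermates. At 24 hours, count lung interstitial macrophages (CD11b-positive, CD64-positive) separately from monocytes (CD64-negative) and alveolar macrophages (CD11c-high). Also count Cx3cr1-expressing populations in organs relevant to your phenotype, even those lacking current Cre. Confirm microglial loss at your endpoint.

This reveals unwanted depletion, but not its cause. If interstitial macrophages fall, try the control below. Other losses need their own controls. If peripheral counts match littermates, confirm that across your experimental window and proceed.

## Control for lung depletion

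A low-dose comparison is the first thing to try, although its value as a control is not established.

1. Run a 50 ng group alongside your microglia-depleting dose, with toxin-treated, receptor-negative littermates at each dose.
2. In the low-dose group, verify lung depletion on day 1, and intact microglia on day 3 and at your endpoint. After 50 ng, lung numbers recover by day 7, so late sampling misses the loss.
3. Measure your phenotype in every group. If 50 ng produces it in receptor-bearing mice but not littermates, it does not require microglial loss. That does not prove a lung origin, because liver Kupffer cell numbers and serum Ccl2 also rise. If it appears only at the high dose, monocyte loss and deeper or longer lung depletion remain possible causes.

## Choosing a depletion strategy

This pattern applies to young adult C57BL/6 mice of both sexes in this cross. Redosing on day 14 depletes interstitial macrophages again. Alveolar, peritoneal, splenic and gut macrophages are spared 24 hours after 50 ng. A microglia-only dose is not established, nor are the effects of daily dosing, inducible Cre or brain delivery, or of 500 ng on other peripheral organs.

Titrating against target loss remains appropriate for purified microglia in culture, or for following interstitial macrophage refilling, where 50 ng suffices. For systemic microglial depletion in this cross, assume lung loss and include the low-dose group. If your conclusion requires that only microglia are lost, validate a more selective method first.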